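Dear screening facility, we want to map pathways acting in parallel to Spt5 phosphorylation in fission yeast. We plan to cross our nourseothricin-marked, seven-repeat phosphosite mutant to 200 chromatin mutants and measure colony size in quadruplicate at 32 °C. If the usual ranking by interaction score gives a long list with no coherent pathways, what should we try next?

Before reranking, consider that every cross inherits whatever else your query allele contains. A second alteration with no phenotype of its own can sensitize cells to combinations they would otherwise tolerate.

Your query also removes eleven of eighteen repeats, so some supposed parallel factors could belong to the phosphosites' own pathway. This happens with Prf1 in reporter silencing. Whether it affects your growth scores needs testing.

A shortened array is an extra mutation that can turn epistasis into strong synergy, even if the query alone behaves like a full-length mutant. Please send us a synthesized eighteen-repeat phosphosite allele at the endogenous locus, plus unsubstituted strains of both lengths. We would test all four with and without each candidate mutation. The short unsubstituted strain should expose interactions due to truncation alone. Retain as candidate parallel pathways only the hits that still synergize at eighteen repeats.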